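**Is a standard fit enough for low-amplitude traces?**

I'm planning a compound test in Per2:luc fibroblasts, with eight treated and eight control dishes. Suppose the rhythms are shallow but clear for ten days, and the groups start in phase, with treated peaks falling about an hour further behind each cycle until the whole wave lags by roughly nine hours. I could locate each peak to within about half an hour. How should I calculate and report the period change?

**Best answer:** Yes, one standard estimator will do for the data you describe.

Shallow traces deserve extra care when you have only about three cycles. In that setting, the apparent direction can depend on which feature you time. The known example is nobiletin in MCF7 Bmal1:luc cells, where some markers indicate shortening and another indicates lengthening. For such data, you would test rhythmicity and compare a cosine fit with four phase markers before naming a direction.

Your deciding fact is the steady drift across ten days. A nine-hour lag is far beyond a half-hour uncertainty in peak position, and the entire wave moves. A one-time phase shift would leave a constant gap. A gap that keeps growing means the periods differ, and the group falling behind has the longer one.

Here is the ordinary procedure.

1. Choose your estimator and window in advance. A damped cosine fit is fine. Leave out the first day, which often contains a response to the medium change.
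2. Subtract a centered 24-hour moving average from each raw trace and smooth over 3 hours. Drop the final 12 hours, where that average is incomplete.
3. Fit each dish separately, letting period, phase, amplitude and damping vary. Overlay the fits on the data to catch any that failed.
4. Subtract the mean control period from the mean treated period. Calculate a 95% confidence interval with the dish as the unit of replication.
5. Test the difference with 10,000 permutations of the treatment labels. One planned comparison needs no multiplicity correction.

An extra hour of lag per cycle corresponds to a period about an hour longer, which gives you a quick check on the arithmetic. Plot the full traces so that readers can see the separation build, and report lengthening with the fitted difference and its interval.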